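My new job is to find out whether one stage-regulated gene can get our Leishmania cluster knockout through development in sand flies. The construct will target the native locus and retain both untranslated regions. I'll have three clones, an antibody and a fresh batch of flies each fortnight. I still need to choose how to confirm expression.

Whatever I choose will stand in for a finished product at its place of work, and upstream evidence overpromises when later steps can fail. I remember mutant mice whose livers stain for the enzyme that makes carbon tetrachloride harmful, yet escape detectable damage, perhaps through too little activation.

Culture blots and fly RNA could similarly convince me that I'd supplied the protein, and I'd wrongly call it insufficient. These add-backs can pass both checks and, inexplicably so far, show no protein in flies.

I'll choose immunofluorescence on gut parasites, stage-matched against wild type and an intact whole-cluster add-back, with knockout cells for background. I'll claim insufficiency only if a properly expressing clone fails while the cluster rescues. Missing protein leaves it undecided, and if the expressing stage never appears, I won't know whether the absence or the arrest came first.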